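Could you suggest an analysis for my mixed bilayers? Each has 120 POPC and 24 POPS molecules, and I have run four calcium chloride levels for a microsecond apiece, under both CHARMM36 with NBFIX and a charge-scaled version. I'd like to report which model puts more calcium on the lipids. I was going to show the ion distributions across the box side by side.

Keep those distributions as supporting material. They cannot distinguish a coordinated ion from a hydrated one at equal depth, and that distinction is exactly what NBFIX changes.

1. Select the phosphate and ester carbonyl oxygens, plus the POPS carboxylate oxygens. Calcium can favour the carboxylate under NBFIX, so omitting it would bias your comparison.
2. Locate the first calcium–oxygen radial distribution minimum in both models. It should be near 0.325 nm.
3. Count the unique ions inside that distance of any selected oxygen, allowing for periodicity. Divide the time average by 144.
4. Multiply the calcium-to-water ratio in the middle of the solvent layer by 55.5 M, and plot bound ions per lipid against this concentration.
5. Measure contact durations, and make sure ions exchange many times.

Leave the ranking open until you have those curves. NBFIX binds much less on pure phosphatidylcholine, but affinities can be similar in a mixture like yours, and the evidence for PS is thinner. Don't use PS headgroup order parameters to decide, since these models describe that headgroup imperfectly.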